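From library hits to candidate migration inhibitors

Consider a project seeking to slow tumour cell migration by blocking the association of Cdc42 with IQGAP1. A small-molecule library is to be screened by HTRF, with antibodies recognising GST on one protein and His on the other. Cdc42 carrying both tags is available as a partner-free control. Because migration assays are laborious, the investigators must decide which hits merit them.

It is tempting to eliminate every compound that acts without the partner, since there is then no interaction to block. For Cdc42–IQGAP1, this reasoning throws away some true disruptors of the native complex. These lower the dual-tagged signal but leave a His-GST protein unaffected.

Elimination should therefore rest on His-GST. Each hit is titrated against both control proteins at 100 nM, with antibodies and buffer held constant. Compounds that reduce His-GST over a similar dose range are removed. All others continue, including those that alter neither control.

A fall confined to dual-tagged Cdc42 suggests binding without demonstrating it. A sensible next test compares GST-free Cdc42 with an unrelated, equivalently tagged and labelled protein. A dose response unique to Cdc42 earns advancement, whereas matching responses lower the priority.

Cellular activity is a separate question, because a compound can show this control pattern and leave Cdc42 activation largely intact. The project should thus take its survivors through native co-immunoprecipitation and a Cdc42 activation assay, and give the best performers the first migration experiments.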